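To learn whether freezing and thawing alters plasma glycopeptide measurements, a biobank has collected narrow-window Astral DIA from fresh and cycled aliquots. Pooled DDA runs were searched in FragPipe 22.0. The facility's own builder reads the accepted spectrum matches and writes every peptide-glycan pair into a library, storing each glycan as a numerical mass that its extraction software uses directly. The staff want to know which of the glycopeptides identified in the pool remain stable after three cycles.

The right analysis follows from what each acquisition records. DDA isolates selected precursors, giving spectra from which a peptide and glycan can be assigned, but its selection varies between runs. DIA repeatedly fragments fixed windows, giving comparable traces in every aliquot. A library connects the two by specifying where and when to look. The quantifiable set is thus limited to identifications that pass into the library.

That passage becomes a problem with FragPipe 22.0's default glyco-N-DIA export, which keeps only glycans bearing UniMod identifiers. Close to half the identifications can disappear, and further runs cannot restore them. Direct DIA searching in Byonic, with precursors taken from MS1, then offers much deeper discovery.

This facility uses FragPipe only for the search. Its builder writes every pair by mass, so no identifier lookup stands between identification and extraction. The question also concerns only glycopeptides found in the pool. Ordinary library quantification is appropriate, and it proceeds as follows.

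1. Filter the DDA matches to a 1% false discovery rate.
2. Build the library with the facility's tool, including precursor mass, charge, retention time and fragments.
3. Align retention times and extract all DIA runs with identical settings and the usual error control.
4. Review peak boundaries and interference, favouring peptide-containing Y ions over oxonium ions shared by many glycopeptides.
5. Apply the facility's normal loading correction. For each glycopeptide and matched set of aliquots, calculate log2(cycled intensity / fresh intensity).
6. Estimate the mean change and its confidence interval. Call a glycopeptide stable when the interval lies within limits chosen beforehand.
7. Inspect spectra behind notable changes, since oxidation can mimic the mass difference between hexose and fucose.

The resulting table answers the biobank's question, with no change of pipeline needed.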